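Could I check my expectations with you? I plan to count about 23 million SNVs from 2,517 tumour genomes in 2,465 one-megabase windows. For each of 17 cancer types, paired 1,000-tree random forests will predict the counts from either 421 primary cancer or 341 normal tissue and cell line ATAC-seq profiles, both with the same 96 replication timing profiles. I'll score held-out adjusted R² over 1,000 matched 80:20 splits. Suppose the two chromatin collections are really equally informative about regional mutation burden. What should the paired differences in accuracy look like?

The cancer models have 517 predictors against 437, so could numbers alone favour them? That would flatter a training fit, but on held-out windows, extra correlated tracks help little unless they add information, and we're supposing they don't. I'd just check the adjustment formula. You have only 493 test windows, so using the track count would heavily penalise one model and break down for the other. Adjust for one predictor, observed against predicted, or use ordinary held-out R². Scored that way, the paired differences should centre close to zero and scatter on both sides, with small offsets in individual cancer types and no substantial advantage for either collection.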